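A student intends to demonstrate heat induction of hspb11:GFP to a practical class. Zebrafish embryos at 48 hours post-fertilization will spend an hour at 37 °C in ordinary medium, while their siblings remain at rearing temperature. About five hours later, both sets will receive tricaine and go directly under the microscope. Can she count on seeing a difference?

Yes, she should expect clear induction. The final brightness is baseline fluorescence plus the GFP made in response to heating, so subtracting the sibling signal leaves the response.

That response is triggered during the warm hour. Routine tricaine at that time reduces it to an undetectable level, probably by stopping the muscle activity through which mild heat acts. By imaging time, however, the GFP has already accumulated, and anesthesia simply holds the embryo still.

The order follows whichever mechanism is correct: heat without anesthetic, wait, then immobilize. She should proceed as planned.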